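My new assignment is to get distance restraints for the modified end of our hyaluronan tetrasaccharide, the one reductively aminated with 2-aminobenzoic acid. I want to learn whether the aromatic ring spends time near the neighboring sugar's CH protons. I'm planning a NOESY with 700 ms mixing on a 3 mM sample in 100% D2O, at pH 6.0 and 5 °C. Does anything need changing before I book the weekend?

I would go to pH 9.4 if I wanted couplings from both the aniline NH and the opened GlcNAc's amide NH, because that is where this compound shows the pair best in cold H2O. But my solvent is pure D2O. Both positions will carry deuterium at any pH, so adding base couldn't bring either signal back. The contacts I'm after involve only protons on carbon, and these conditions work for those. I'll keep pH 6.0 and book the run as it stands.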